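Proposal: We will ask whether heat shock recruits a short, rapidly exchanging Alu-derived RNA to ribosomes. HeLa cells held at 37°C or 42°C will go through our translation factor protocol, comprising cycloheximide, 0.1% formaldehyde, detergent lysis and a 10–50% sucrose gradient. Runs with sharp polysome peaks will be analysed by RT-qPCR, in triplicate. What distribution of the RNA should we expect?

Review: Your quality test examines the sturdy part of a particle, while your question concerns a loose passenger. Handling sheds passengers well before it damages their carrier. People who use baculovirus to carry protein into cells meet this when they filter a concentrated stock: it still delivers genes but delivers far less protein, probably because the envelope tears and the cargo leaks.

Sharp peaks likewise vouch only for the ribosomes. I would expect much of your RNA near the top at both temperatures, having come off during lysis and spinning, and you might dismiss real recruitment. Fixation mild enough for translation factor work can be far too little for such an RNA.

Please add a pilot at 0, 0.5, 1, 2 and 3% methanol-free formaldehyde, for 10 minutes at room temperature, quenched with 100 mM glycine. About 2% is the likely choice, though that figure rests on one RNA in one cell line. These cells will resist detergent, so sonicate on ice five times for 10 seconds. Fixed polysomes withstand this. Drop the requirement for sharp peaks, because they will broaden. Instead, divide the RNA signal at 40S and heavier by its total, and take the dose where this plateaus, or the highest at which cells still lyse efficiently.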